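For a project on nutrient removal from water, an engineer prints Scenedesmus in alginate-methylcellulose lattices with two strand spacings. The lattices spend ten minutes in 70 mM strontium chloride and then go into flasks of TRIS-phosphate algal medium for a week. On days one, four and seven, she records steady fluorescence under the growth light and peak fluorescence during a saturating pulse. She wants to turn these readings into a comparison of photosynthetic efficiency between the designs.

Handling can distort such readings when printed Scenedesmus passes directly from strontium into RPMI-based mammalian medium. The algae can then die over days unless they first spend five minutes in algal medium. These lattices enter algal medium at once and stay there, so they need no separate soak, and the ordinary calculation applies.

Light absorbed by photosystem II drives photochemistry, becomes heat or is emitted as fluorescence. Call the corresponding rate constants p, h and f, and let C be a scale factor for the sample and instrument.

1. Under the growth light, all three routes compete, giving F = Cf/(f + h + p).
2. The saturating pulse briefly closes the photochemical route, giving Fm′ = Cf/(f + h).
3. It follows that (Fm′ − F)/Fm′ = p/(f + h + p). This is Y(II), the fraction used for photochemistry.

Because C cancels, a brighter lattice does not automatically score higher. She should calculate Y(II) for each lattice and compare the designs day by day at matched illumination, treating separate flasks as replicates.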